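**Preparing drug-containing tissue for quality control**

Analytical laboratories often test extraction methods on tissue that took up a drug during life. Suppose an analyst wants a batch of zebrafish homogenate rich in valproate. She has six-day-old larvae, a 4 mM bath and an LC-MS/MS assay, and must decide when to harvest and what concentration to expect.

Harvesting overnight and expecting millimolar tissue could overestimate the content more than tenfold. These larvae have working livers and kidneys, and uptake and elimination rates can change during a constant bath. Expect roughly 1 : 3 : 1 at 5 minutes, 1 hour and 18 hours, reaching only 1–3% of the bath, or 40–120 µM here. Provisionally harvest at 1 hour. Laboratories' results are mixed and the peak time is unknown, so first assay briefly washed pools at those times and at 30 minutes, 3 hours and 8 hours.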